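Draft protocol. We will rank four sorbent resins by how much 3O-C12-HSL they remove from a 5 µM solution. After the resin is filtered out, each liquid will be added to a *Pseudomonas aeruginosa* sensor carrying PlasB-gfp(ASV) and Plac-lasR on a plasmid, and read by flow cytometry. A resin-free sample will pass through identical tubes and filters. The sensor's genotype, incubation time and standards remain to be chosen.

Comments. Signal lost to plasticware is already accounted for by the resin-free sample. The weaker point is that darkness will count as success, in a detector assembled from borrowed components. Such components can behave differently in each host, so a detector may prove silent, slow or saturated. Here a sensor short of receptor, or read too soon, could leave even the resin-free sample dark and the resins impossible to rank, while a saturated one would hide real removal.

Plac-lasR can fail to provide detectable receptor activity in this species, probably because the promoter is weak. GFP(ASV) can also take about six hours to halve, which delays its plateau. Neither finding is universal, so establish how your own strain behaves:

1. Delete lasI and keep chromosomal lasR.
2. Before adopting any lasR-deleted host, compare it with that strain for six hours, with solvent alone and with 1 µM signal.
3. Follow uninduced exponential cells for at least six hours, and choose the endpoint using both low and high doses.
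4. Run log-spaced standards from 1 nM to at least 10 µM, plus solvent, since the saturating dose varies widely.
5. Confirm a plateau, add standards near the midpoint, and dilute the samples into that range.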